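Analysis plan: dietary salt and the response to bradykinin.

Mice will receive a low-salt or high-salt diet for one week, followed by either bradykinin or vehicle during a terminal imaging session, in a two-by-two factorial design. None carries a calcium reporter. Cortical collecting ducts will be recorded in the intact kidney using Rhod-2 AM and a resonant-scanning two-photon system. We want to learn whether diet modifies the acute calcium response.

Load all four groups by tubular or interstitial micropuncture, and measure every response against that cell's own spontaneous activity. The simpler subcapsular route would stain proximal segments and leave ducts virtually empty despite sulfinpyrazone, making both diets appear insensitive.

Infuse Rhod-2 AM slowly at several distal sites, initially at 100–200 µM, and allow half an hour before imaging. Admit only undamaged cells in flowing ducts whose diffuse fluorescence clearly exceeds that of uninjected regions. Neither puncture site is known to be superior, so choose one during piloting and use it throughout.

Untreated cells can spike to around triple their resting signal, and diet could shift this activity through urine flow. Maximum fluorescence after dosing is therefore an unsuitable endpoint. Obtain pre-dose and post-dose records of identical duration at about 1 Hz, logging duct diameter. Compute background-subtracted F/F₀ using the baseline troughs for F₀. Reduce each animal to its average change in signal and in peak frequency, then test the diet-by-drug interaction. Confirm apparent nonresponses with terminal local ATP. Omit responder percentages, which patchy loading could distort.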